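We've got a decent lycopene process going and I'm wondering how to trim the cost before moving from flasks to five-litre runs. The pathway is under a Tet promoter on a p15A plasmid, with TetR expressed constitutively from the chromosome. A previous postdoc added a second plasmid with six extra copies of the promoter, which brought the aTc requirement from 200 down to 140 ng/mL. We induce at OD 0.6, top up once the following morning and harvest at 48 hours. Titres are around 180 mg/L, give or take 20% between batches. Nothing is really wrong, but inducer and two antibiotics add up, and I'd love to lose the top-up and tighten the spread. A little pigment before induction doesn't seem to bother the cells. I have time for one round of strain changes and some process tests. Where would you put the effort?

I'd try dropping induction altogether. Deleting tetR makes the pathway constitutive and the decoy plasmid redundant, removing the aTc, the top-up and one antibiotic. Tolerating a little pigment doesn't guarantee tolerating full expression, so work in this order:

1. Put the pathway plasmid alone into the parent strain lacking tetR, if you have it. Uniformly red colonies are encouraging, while tiny colonies mixed with large pale ones suggest overload.
2. Use your strain round to build the tetR-free producer, three weaker constitutive promoter variants and one stationary-phase version, which should do better if early production slows growth.
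3. Compare them with today's process in triplicate flasks, measuring biomass and titre at 24 and 48 hours.
4. Passage the best two for 40 to 50 generations, with and without antibiotic, and plate to count pale colonies. If colour and titre hold without selection, keep antibiotic for the seed cultures only.

To tighten the spread, start from single-use frozen vials, fix the seed age and fill volume, and extract in dim light. Extract one culture three times to see how much variation comes from the assay. At five litres, start at 30 °C, pH 7 and 30% dissolved oxygen.

If the inducible strain still wins, drop the decoy and test a single dose of 200 to 400 ng/mL, shielding the vessel because light degrades aTc. If aTc costs you more than the second antibiotic, build a stronger decoy in the same strain round, replacing the six promoters (usually two operators each) with 12 bare tetO sites separated by varied 10 to 30 bp spacers. Bare operators tend to soak up more TetR per site, so expect more early pigment and titrate aTc down from 140 ng/mL to see what you save.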